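Can waiting longer make an effect harder to see? In pooled screens of mouse stem cells, potent differentiation factors alter gene expression within a day. The responding cells then divide less and die more than their neighbours, so late harvests lose strong hits.

Likewise, bacteria making the pigment pyomelanin can hold most precursor when colour first appears. It then dwindles, probably through oxidation, and a fully brown culture may contain none that is detectable. In each case, continuing processes remove the evidence.

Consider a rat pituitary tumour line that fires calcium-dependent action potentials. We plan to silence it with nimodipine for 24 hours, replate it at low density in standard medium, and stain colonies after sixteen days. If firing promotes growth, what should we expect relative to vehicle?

Here too, a passing state is judged long afterwards. Silence, like the precursor or the responding stem cells, may be gone by harvest. Colony counts could be unchanged or even higher, wrongly suggesting that firing is irrelevant or restrains growth. Mouse neuroendocrine lung cancer cells form extra colonies after tetrodotoxin washout, probably through compensatory hyperactivity. Whether this line and blocker behave similarly needs testing.

Removing a blocker can amount to stimulation, and colonies grow too slowly for an early harvest to help. Add an arm with inhibition maintained for all sixteen days, plus non-excitable controls. Follow phospho-CREB, an activity marker, and calcium signals before, during and repeatedly after block. Predict fewer colonies only where silencing is verified and sustained.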